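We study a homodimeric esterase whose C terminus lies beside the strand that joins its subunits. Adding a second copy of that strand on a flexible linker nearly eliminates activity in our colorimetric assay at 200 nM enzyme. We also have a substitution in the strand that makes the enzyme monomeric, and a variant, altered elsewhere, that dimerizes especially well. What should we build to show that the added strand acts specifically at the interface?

The usual first choice would be to copy your monomerizing substitution into the tail, perhaps in the tighter variant so that real partners push it aside. Neither choice guarantees an inert control. The monomeric mutant has two damaged surfaces, whereas the tail binds a healthy one and cannot diffuse away. It may remain fully inhibitory. Whatever makes your variant hold its partner better may also make it hold the tail better.

Build a tail containing the strand's residues in shuffled order, with the main contacts out of register and the linker unchanged. Assay it beside the unfused and native-tail esterases, all at 200 nM in the same buffer. Repeat the whole comparison if you switch to the tighter variant.

Normal activity with the shuffled tail, together with inhibition by the native one, supports a specific block. Should the shuffled tail inhibit, a second shuffle and a linker-only fusion will help separate accidental binding from fusion damage. This advice rests on a single other enzyme, so a point mutant is still acceptable if it proves inert under your exact conditions.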